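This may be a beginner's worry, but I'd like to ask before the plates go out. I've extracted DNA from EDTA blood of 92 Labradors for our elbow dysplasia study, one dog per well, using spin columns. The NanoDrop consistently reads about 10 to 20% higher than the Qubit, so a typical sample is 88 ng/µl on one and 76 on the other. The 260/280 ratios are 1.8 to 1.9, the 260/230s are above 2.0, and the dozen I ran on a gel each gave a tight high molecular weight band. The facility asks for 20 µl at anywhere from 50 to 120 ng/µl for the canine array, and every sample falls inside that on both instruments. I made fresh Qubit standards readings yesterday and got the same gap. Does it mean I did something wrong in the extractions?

No, your extractions sound very good, and a NanoDrop reading 10 to 20% above the Qubit is entirely normal. The NanoDrop counts everything that absorbs at 260 nm, including traces of RNA and single-stranded DNA, while the Qubit dye is selective for double-stranded DNA. Your ratios indicate clean preparations, the gel shows intact DNA, and fresh standards gave the same result, so there is nothing to repeat.

Put the Qubit values on the sample sheet and say how they were measured, unless the facility specifies otherwise. Check the plate map against the dog IDs, seal the wells firmly, spin briefly and send them off.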